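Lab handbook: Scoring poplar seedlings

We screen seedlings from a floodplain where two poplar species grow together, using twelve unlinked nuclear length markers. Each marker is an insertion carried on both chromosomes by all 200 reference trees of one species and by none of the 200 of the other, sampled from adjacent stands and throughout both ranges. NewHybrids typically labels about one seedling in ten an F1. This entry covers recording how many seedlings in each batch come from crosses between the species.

Every marker is a fixed difference, verified near the floodplain and far from it. Small panels invent hybrids when the species share alleles, as often happens with microsatellites. These markers are diagnostic, so score them normally.

1. Check blanks and parental controls, because mixed DNA can resemble a heterozygote.
2. Run NewHybrids with the references and confirm convergence, so that the probabilities are stable.
3. Accept F1 calls that are heterozygous throughout, because each parent species supplies a different allele.
4. Record the F1 fraction with a binomial interval, since each batch is only a sample.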